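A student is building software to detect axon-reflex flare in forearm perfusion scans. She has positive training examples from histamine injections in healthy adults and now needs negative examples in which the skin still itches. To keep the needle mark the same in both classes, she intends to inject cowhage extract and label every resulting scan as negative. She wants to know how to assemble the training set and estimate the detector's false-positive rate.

Start from what brightens a scan. Dilation beside the puncture is local, whereas widespread flare requires mechano-insensitive C-fibres, and a few appear to suffice. Itch can travel through mechanosensitive fibres alone. A valid negative therefore needs a stimulus that excites the second group while sparing the first.

Recruitment depends on route as well as agent. Cowhage spicules dilate around 1 cm², but injected extract dilates over ten times as much, apparently by reaching deeper endings. Her negatives would contain real flares, and correct detections would count as errors.

It follows that she should inject agents that remain selective by needle: 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. At that dose, any histamine released by BAM8-22 should cause only local redness.

The evidence is sparse, so she should pilot both and verify each label. Area equals pixels exceeding baseline noise times pixel area, taking the larger of scans at 1.5 and 3.5 minutes. Negatives need peak itch of at least 1 out of 10 and an area within about 1 cm², a limit checked against vehicle and histamine. The false-positive rate is then the fraction of held-out, verified negatives that the detector flags.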